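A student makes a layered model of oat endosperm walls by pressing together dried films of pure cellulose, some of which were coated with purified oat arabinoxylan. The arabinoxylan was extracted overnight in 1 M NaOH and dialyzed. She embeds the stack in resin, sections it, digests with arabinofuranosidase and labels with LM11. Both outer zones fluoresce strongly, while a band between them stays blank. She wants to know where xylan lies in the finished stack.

**1. How does such a pattern arise, and when can a blank band mislead?**

Fluorescence appears where xylan is present and its backbone is accessible to LM11. In native oat endosperm at the end of differentiation, three to four layers under the aleurone remain almost unlabeled after arabinofuranosidase, although they contain xylan. Acetyl groups, which that enzyme cannot remove, are the probable reason. Sections of such grain need urea swelling and an alkali treatment before a dark region can be interpreted.

**2. Does that concern apply to this stack?**

It does not. All of its xylan spent a night in 1 M NaOH, which cleaves acetyl and ferulate esters, and nothing in the assembly puts them back. The films also lack the native wall structure that could differ from one tissue to the next. Arabinose side chains do survive extraction, but her digestion already addresses those. Treating the sections with alkali would remove no further esters and might dissolve some of the coating. Her ordinary procedure is appropriate.

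**3. How should she complete the work and read the result?**

She should digest replicate sections with arabinofuranosidase under the supplier's conditions, keeping adjacent sections in buffer alone. After washing in PBS, she blocks with 1% BSA in PBS for 30 minutes. She applies LM11 for at least an hour at room temperature and then overnight at 4 °C, washes, adds fluorescent anti-rat secondary antibody, washes again and mounts.

A section without primary antibody shows the background. Xylanase digestion and preincubation of LM11 with wheat arabinoxylan should each remove the signal. She images everything at the same settings and confirms in bright field that the middle band contains intact film.

If those controls behave, she reports xylan in the two outer zones and none detectable between them, without converting brightness into concentration.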